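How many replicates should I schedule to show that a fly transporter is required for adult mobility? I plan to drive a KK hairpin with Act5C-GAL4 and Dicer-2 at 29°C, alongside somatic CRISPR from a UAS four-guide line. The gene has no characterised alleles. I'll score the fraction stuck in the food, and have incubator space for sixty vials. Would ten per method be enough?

Before dividing up the vials, notice that every one would answer through the same nonspecific sign. Replication reduces chance error, but leaves untouched any weakness common to all the tests. Two stains of a blood culture can both miss yeast, for example, possibly because neither sampled drop contains any cells.

Your common weakness is that a fly sick for any reason can get stuck. Each reagent could probably cause this separately, and warmth plus Dicer-2 raises the RNAi risk. More vials might give you a very precise estimate of two side effects, reported as a requirement.

No number is enough, because RNAi and somatic CRISPR can agree on stuck adults when germline nulls move normally. Schedule the null first. Cross your guide line to nos-GAL4 with UAS-Cas9, screen a few dozen founders, and sequence two independent frameshifting deletions. Spend your replicates on trans-heterozygotes and controls at 29°C, inverting vials before eclosion. Reserve a later round in case the nulls are normal, and run each reagent in null and wild-type backgrounds. Protection of nulls supports compensation, while persistent immobility identifies that reagent's effect as an artifact.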